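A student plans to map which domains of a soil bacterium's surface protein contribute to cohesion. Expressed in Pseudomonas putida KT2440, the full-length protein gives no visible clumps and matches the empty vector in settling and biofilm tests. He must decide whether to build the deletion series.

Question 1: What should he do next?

Pellet both strains at equal volume and density, then measure how fast the intact pellets disperse. Keep the supernatant, roll at 33 rpm and track OD600 at the top for two hours.

Question 2: Why are his existing tests insufficient?

Neither forces cells together, so both can miss attachments requiring tight contact.

Question 3: What would justify building the deletions?

A reliably smaller area under the expressing strain's OD curve, across at least three independent experiments, gives him something to map. The assay is sparsely validated, so he should confirm that his control disperses gradually.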